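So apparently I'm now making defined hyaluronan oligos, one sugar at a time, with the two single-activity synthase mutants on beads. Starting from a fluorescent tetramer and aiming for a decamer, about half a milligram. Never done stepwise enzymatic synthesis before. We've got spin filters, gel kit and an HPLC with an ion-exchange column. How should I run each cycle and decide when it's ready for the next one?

Run six alternating additions, advancing only when HPLC shows at least 98% conversion. Start with about 0.5 µmol tetramer to cover losses, and pilot a little first.

- Check the nonreducing end. If it's glucuronic acid, add GlcNAc first.
- Try 1 mM acceptor and 1.5 to 2 equivalents of the matching UDP-sugar in 50 mM Tris, pH 7.2, with 5 mM MnCl2, mixing gently at 30 °C.
- Sample at one, two and four hours. If it stalls, add fresh beads and donor.
- Filter off and rinse the beads, keeping the liquid. Enzyme carryover causes runaway extension.

GlcNAc additions shift little on ion exchange, so confirm those on a high-percentage gel. Avoid ultrafiltration for donor removal, since your oligos may pass through. Finally, purify by HPLC, desalt and confirm the mass.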